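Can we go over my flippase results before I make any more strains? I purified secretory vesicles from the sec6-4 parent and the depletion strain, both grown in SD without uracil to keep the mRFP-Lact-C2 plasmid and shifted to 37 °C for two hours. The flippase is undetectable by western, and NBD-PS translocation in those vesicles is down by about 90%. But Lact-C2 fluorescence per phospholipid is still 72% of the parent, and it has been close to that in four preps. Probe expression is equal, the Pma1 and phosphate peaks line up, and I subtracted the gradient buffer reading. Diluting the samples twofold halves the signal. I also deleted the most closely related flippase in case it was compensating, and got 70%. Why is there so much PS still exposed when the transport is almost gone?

There may be very little PS still exposed. Vesicles without PS also carry Lact-C2 signal, which a buffer blank doesn't remove. In SD this background may reach roughly two-thirds of the parent's signal, so both 72% and 70% could be near the floor. Its size is uncertain, so measure your own.

Make just one strain for now: sec6-4 cho1Δ, which cannot make PS, with the same plasmid. Prepare it alongside the others in SD without uracil, adding 1 mM ethanolamine to all cultures. Background depends on the medium, and an integrated probe would let you use rich medium, where it should be lower.

For each prep, use fluorescence per phospholipid to calculate (mutant − cho1Δ) / (parent − cho1Δ). If the background were two-thirds, your 72% would mean only about 15% of normal exposure. This assumes equal background across strains and a linear response, and it magnifies error, so report the spread. If the mutant matches cho1Δ, report no detectable exposed PS. If the parent overlaps cho1Δ, the assay is uninformative.

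If substantial signal remains, it may be real. NBD-PS translocation measures a rate, whereas Lact-C2 reports the standing pool on the cytosolic face. Vesicles can inherit PS already in that leaflet, and the remaining 10% of activity could contribute a lot over two hours. Three things could still make the assay understate the change:

- Binding can plateau or be limited by the available probe. Your dilution only shows that the reader is linear. Calibrate purified Lact-C2 by flotation with liposomes containing 0 to 20% PS, then titrate it against vesicles from plasmid-free cells.
- The expressed probe may hold PS on the cytosolic face. If so, the difference between strains should widen when you add it only after purification.
- Aggregated or trapped probe may inflate both readings. Surface-bound probe should float with the membranes and be released by proteinase K. Measure what remains with the reisolated vesicles, because mRFP itself resists digestion.

To measure sidedness without Lact-C2, label intact, probe-free vesicles with TNBS in the cold at about pH 8.5, quench, separate the lipids, and quantify the fraction of PS modified. Include a detergent-treated sample for complete labelling, check integrity by protease protection of a luminal cargo such as Bgl2, and measure total PS per phospholipid to distinguish reduced flipping from reduced supply.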